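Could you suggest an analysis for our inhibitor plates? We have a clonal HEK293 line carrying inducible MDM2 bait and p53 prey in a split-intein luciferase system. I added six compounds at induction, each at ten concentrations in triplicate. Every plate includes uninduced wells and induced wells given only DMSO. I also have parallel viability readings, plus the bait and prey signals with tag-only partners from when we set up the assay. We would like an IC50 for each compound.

Normalize each plate to its own uninduced and DMSO wells, then fit ordinary dose-response curves.

Extra calibration matters when you rank different protein pairs whose expression varies widely. Background can then rise less than proportionally with the product of the bait and prey tag-only signals, so dividing by that product penalizes abundant pairs. Those screens need a log-log background line fitted to dozens of presumed non-interactors. All your wells contain the same pair in the same clone, so there are no differences between pairs to correct, and your plate controls set the scale.

1. On each plate, average the uninduced wells to get U and the induced DMSO wells to get D. Confirm that the gap between them is large compared with their scatter.
2. Convert every treated reading S to **percent signal = 100 × (S − U)/(D − U)**. The tag-only readings do not enter this calculation.
3. Plot percent signal against log concentration, keeping the replicates visible.
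4. Mark concentrations that reduce viability, because losing cells also lowers luminescence. Leave clearly toxic doses out of the fit and report that you did so.
5. Fit a four-parameter logistic curve for each compound. Report its midpoint as the IC50, with a confidence interval and the maximum inhibition.
6. Check that the data define both plateaus. If a curve is still falling at the highest usable dose, treat its IC50 as poorly determined. If there is little inhibition, report that the IC50 exceeds the tested range.

Repeat the series on separate days before trusting small differences in potency. For active compounds, run the usual checks that they neither inhibit luciferase nor reduce expression of the fusion proteins. You can then compare the IC50 values directly as measures of potency in this cell assay.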